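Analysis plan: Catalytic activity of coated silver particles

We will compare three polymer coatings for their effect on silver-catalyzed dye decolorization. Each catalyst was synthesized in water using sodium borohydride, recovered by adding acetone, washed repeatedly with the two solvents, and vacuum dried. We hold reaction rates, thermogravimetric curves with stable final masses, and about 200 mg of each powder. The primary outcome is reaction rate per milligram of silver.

Dividing each rate by the thermogravimetric residue could understate activity and put the coatings in the wrong order. Borohydride ends up as sodium borate, which can separate with the particles whenever acetone is added, however many washes are done. Heat dehydrates this salt without removing it. The residue thus sets only a maximum for silver, and the excess may differ among catalysts. Errors of roughly 10 to 20% are plausible, but the evidence is too sparse for a standard correction. Each powder will be treated separately.

1. We will collect diffraction data with copper radiation over approximately 5 to 90° 2θ, inspecting the region below silver's first reflection, near 38°, for borates.

2. All crystalline phases will be quantified by Rietveld refinement. These fractions omit polymer and amorphous salt, and strong X-ray absorption may make silver appear too low.

3. Where the salt is tincalconite, we will calculate a provisional silver fraction, w = R × S / (S + 0.69T). R is the fractional residue, S and T are the refined weight fractions of silver and tincalconite, and 0.69 is the share of tincalconite's mass left after dehydration.

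4. The deciding measurement will be plasma emission spectroscopy on weighed portions digested in nitric acid. Each rate will be divided by the catalyst mass times this assayed fraction. For later reactions, the powder charge will be the desired silver mass divided by the same fraction.

5. We will compare each assay with its residue. A match supports a residue of pure silver, whereas a lower assay will trigger boron and sodium determinations. Weight loss under about 200 °C will be noted as possible hydrate water, but a powder will not be cleared merely for lacking it.

6. Any salt-bearing catalyst needed for further work will be ultrafiltered with water alone and assayed afresh.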